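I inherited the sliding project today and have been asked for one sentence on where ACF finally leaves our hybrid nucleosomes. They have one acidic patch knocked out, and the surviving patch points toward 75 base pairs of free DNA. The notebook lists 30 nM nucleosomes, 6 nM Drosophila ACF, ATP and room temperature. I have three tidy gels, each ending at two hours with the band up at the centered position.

I can't write "centered" yet. ACF should keep pushing toward the surviving patch, which would bring the band down again. It works as a pair, so at most 6/(2 × 30), a tenth of the particles, have a pair bound at once. With sliding probably slowing near the end too, the descent could take days. All three gels may simply stop too soon.

I'll collect 0, 1, 4, 16 and 60 minutes, then 4, 17, 48 and 90 hours. That schedule has only qualitative backing, so this run doubles as my pilot. Beside it goes a 100 nM ACF tube, with extra points at 15 and 30 seconds, to preview the destination. I also need wild-type particles and a 90-hour no-ATP control.

I'll quantify centered, end-positioned and free DNA fractions. If things stall, separate aliquots get fresh ATP or ACF. If 17 and 90 hours match each other and the high-enzyme tube, I'll cross-link to establish the position. If the bands are still drifting, my sentence will give only the direction.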